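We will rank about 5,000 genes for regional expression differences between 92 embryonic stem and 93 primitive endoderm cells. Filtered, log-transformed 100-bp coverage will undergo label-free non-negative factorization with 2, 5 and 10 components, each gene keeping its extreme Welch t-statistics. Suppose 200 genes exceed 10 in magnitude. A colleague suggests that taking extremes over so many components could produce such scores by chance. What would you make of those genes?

The colleague's concern is that selecting extremes inflates scores, and its size can be calculated. Each gene contributes 2 + 5 + 10 = 17 components, giving about 85,000 statistics overall. With roughly 180 degrees of freedom, the largest magnitude expected by chance across that whole set is around 4.5. A magnitude of 10 has a nominal probability below roughly 10⁻¹⁸, so the expected number of chance hits is below about 10⁻¹³. Correlation between components does not weaken that bound. Because the factorization never sees the labels, extra components cannot be fitted to the group difference either.

Component weights can be skewed and full of zeros, which makes exact tail probabilities unreliable. However, the groups are large and balanced, and a few outlying cells inflate the variance along with the mean, producing small t-statistics. Reaching 10 requires a separation of about 1.5 within-group standard deviations, involving many cells. The tail estimate would have to be wrong by some fifteen orders of magnitude to yield 200 hits. Shuffling the labels and repeating the selection would demonstrate this cheaply, without refitting.

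A separate question is what kind of difference has been found. A gene that rises uniformly along its length can also give a component a large score, so the statistic alone does not show that a change is confined to one region. This affects how individual hits are described, but does not make them chance findings.

The 200 genes should be treated as having real, strong coverage differences between the two cell populations, which selection over components cannot plausibly explain. The ranking can go ahead as planned. Comparing each hit with its whole-gene or transcript-level statistic, and viewing the coverage of the winning component, will then separate specifically regional changes from ordinary differential expression.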